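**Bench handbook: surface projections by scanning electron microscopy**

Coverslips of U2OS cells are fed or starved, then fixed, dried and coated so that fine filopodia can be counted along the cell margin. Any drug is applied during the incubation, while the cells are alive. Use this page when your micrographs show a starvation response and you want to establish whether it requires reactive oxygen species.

Test with catalase and added H₂O₂ before fixation. Relying on propyl gallate can produce a false negative, because at 20 µM it gives starved cells even more filopodia. The likely cause is dismutase-like conversion of superoxide into extracellular H₂O₂, which carries the signal.

1. Starve paired coverslips for two hours, giving one 60 µg/mL catalase. This is the essential pair, because it reveals whether external peroxide is needed.
2. Keep another pair in complete medium, giving one 0.2 mM H₂O₂ for two hours, to learn whether peroxide suffices.
3. Apply propyl gallate to fed cells and to starved cells with and without catalase, keeping ethanol equal. If catalase eliminates the surplus filopodia, peroxide is further implicated. The surplus is not well characterized, so quantify it yourself.
4. Process all coverslips together, since drying can break filopodia. Record counts and lengths individually, as either can change alone.
5. Express inhibition as (starved − starved with catalase) / (starved − fed), using each experiment's means. Suppression in step 1 and induction in step 2 support H₂O₂ mediation. Without suppression, oxidants inside the cell remain candidates.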